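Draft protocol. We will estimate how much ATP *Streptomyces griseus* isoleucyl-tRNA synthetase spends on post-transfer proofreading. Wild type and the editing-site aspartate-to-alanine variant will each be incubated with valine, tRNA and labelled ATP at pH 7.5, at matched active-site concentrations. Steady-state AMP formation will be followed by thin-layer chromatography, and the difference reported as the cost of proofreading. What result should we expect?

Comments. The subtraction assigns everything a mutant loses to a single activity. Because the parts of a protein depend on each other, a targeted change often harms something else too, inflating the apparent role of its target. A mutation used to separate pairs of the kinase BRAF, for example, also weakens the binding of certain drugs, so a lost drug response overstates the need for pairing.

Here AMP comes from ordinary tRNA charging as well as from editing. Expect less from the variant, but any slowing of turnover will be booked as proofreading, exaggerating its cost.

In this enzyme, the substitution does slow aminoacylation about threefold, remote though it is from the synthetic site. The reason is unknown, and normal transfer in the *E. coli* variant offers no reassurance. Please revise as follows.

1. Expect about a third of the wild-type charging rate with isoleucine, and run a pilot to set sampling times with valine. Do not use that factor to correct results.
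2. Measure AMP and aminoacyl-tRNA formation in parallel reactions with each enzyme, and estimate the post-transfer cost by comparing their AMP formed per aminoacyl-tRNA.
3. In the variant, read a rate ratio near one as no detectable pre-transfer editing. Otherwise, report the remaining editing as k(AMP) − k(aa-tRNA).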